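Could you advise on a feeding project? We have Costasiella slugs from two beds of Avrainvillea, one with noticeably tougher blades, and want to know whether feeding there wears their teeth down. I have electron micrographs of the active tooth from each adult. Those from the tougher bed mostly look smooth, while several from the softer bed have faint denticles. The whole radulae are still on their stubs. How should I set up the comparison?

First find out how much the edges vary inside each animal. In the related genus Elysia, an older, retired tooth can be denticulate while the active tooth is smooth. A smooth active tooth therefore demonstrates neither wear nor a smooth radula. Evidence for this is limited, and you will need to check whether it applies to Costasiella.

Return the stubs to the scanning electron microscope and number the teeth outward from the active one. Photograph the whole edge of every accessible, fully formed tooth, through the ascending limb and right to the end of the descending limb. Mark each as denticulate, smooth after tilting, or unscorable if obscured or broken. Tabulate denticulate over scorable teeth by animal and limb, and illustrate any mixtures.

Then compare the patterns across adults from both beds. Consistently denticulate unused teeth followed by smooth used teeth would support wear. Feeding cannot explain smooth unused teeth, and scattered states leave the cause unresolved. Report mixed radulae as a finding, since they limit how well this character distinguishes your groups.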